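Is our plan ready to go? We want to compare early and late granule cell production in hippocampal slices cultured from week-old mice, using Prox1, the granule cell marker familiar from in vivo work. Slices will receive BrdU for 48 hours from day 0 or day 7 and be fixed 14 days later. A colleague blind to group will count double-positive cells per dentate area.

People will ask about scoring bias, but your blinded counter deals with that.

Taking a marker from the animal into culture does make me pause. If a readout depends on cells dropping the marker as they age, any that retain it will be mistaken for newcomers. That may be why bulk NeuroD1 mRNA can stay near baseline for two weeks in these slices, while production falls about 90% and DCX and Hes5 decline.

Your readout has no such dependence. BrdU dates each cell, and Prox1 only identifies what it became. Older granule cells can express Prox1 indefinitely without entering your count, because they weren't copying their DNA during the pulse.

Go ahead as written. Keep the 48-hour pulse and 14-day chase identical in both groups, and compare their BrdU/Prox1 densities, expecting far fewer cells from the later pulse.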